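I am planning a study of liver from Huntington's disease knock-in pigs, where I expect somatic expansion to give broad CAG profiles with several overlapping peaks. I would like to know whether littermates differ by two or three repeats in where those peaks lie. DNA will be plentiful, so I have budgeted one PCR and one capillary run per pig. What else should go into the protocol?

Add a test of whether one pig's DNA agrees with itself to well within two repeats. Striatal DNA from R6/1 mice gives regularly spaced peaks whose heights and positions differ somewhat between reactions, even from around 10,000 genomes. I would not assume that pig liver is either as variable or exempt.

Choose one well-expanded extract and amplify it in six to eight separate tubes at your working input. Apply identical sizing and fitting, then calculate each peak's standard deviation in position and height. If the same peaks return with positional scatter much smaller than two repeats, keep your design and duplicate a sample now and then.

If not, my best suggestion is at least three to five PCRs per pig, individually run and fitted, with that number open to revision. Go up to (s/d)² when it is larger, taking s as the measured standard deviation and d as your desired standard error. Report matched peaks with means, standard deviations and detection counts, flagging intermittent ones. If you need those replicates and cannot afford them, drop the littermate comparison and report the group's mean expansion.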